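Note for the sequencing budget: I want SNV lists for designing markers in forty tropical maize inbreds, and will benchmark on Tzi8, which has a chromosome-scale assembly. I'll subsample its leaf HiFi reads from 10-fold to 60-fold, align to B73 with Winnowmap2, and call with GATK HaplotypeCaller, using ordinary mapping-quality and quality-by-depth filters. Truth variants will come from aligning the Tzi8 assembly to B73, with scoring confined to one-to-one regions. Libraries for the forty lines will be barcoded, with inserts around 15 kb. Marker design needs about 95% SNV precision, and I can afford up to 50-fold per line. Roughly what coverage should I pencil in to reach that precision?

Let's start with what depth buys us. These lines are inbred, so nearly every true SNV is homozygous, and a handful of HiFi reads will establish it. At 15-fold, Poisson sampling leaves only about 0.1% of mappable sites with fewer than five reads. Uneven barcode yields will worsen that somewhat, but mainly at the expense of recall, and we will have far more SNVs than we need for markers.

Now we ask where false calls come from. Maize is mostly transposon sequence, and a tropical line carries many segments and duplicate copies absent from B73. Our 15 kb reads resolve many repeats, but a read whose true locus is missing can align to a related copy. If B73 offers only one good match, mapping quality can be high, and the consistent mismatches can pass a quality-by-depth filter. Scoring in one-to-one regions makes our truth set more reliable, but does not stop foreign reads from landing there.

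More coverage reproduces those errors and can push weakly supported ones over the calling threshold. We could therefore see precision flatten or even fall between 10-fold and 60-fold. Inbreeding gives us a better remedy: where misplaced reads overlap correctly placed ones, the false variants usually look heterozygous. We can discard those calls while losing few useful markers, although false homozygous calls will survive where only the wrong copy aligns.

The main risk is that mismapping holds us below 95% at any affordable depth with the present filters. We should pencil in about 15-fold and keep only homozygous calls with nearly unanimous read support. That this will clear 95% is a judgment, so we should apply the same filter in the planned Tzi8 series before ordering. If it falls short, paying for 50-fold is unlikely to close the gap.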